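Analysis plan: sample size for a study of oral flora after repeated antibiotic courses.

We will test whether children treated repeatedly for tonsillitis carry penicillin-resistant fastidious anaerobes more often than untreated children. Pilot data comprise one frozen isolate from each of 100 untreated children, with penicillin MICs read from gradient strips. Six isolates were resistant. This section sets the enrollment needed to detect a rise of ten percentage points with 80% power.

Enrollment will be fixed only after the baseline has been verified. Strips can understate penicillin MICs in these bacteria, making 6% a probable underestimate. A baseline nearer 50% has greater variance, so using the pilot figure could leave the study underpowered. The shortfall may be around half, but it is too uncertain to correct by a fixed factor.

All pilot isolates, above all the 94 scored susceptible, will undergo agar dilution. Brucella plates with 5% sheep blood, hemin and vitamin K will carry doubling penicillin concentrations bracketing the breakpoint. Spots of about 100,000 colony-forming units will be read after 48 anaerobic hours, with reference strains and growth controls.

Taking the resulting rate as a, and b = a + 0.10, each group will need approximately 7.85[a(1 − a) + b(1 − b)]/0.01 children at two-sided 5% significance.

The main study will also use agar dilution. The pilot will contain too few resistant isolates to show that strips miss no more than 3% of them, and missed resistance could shrink the difference between groups.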